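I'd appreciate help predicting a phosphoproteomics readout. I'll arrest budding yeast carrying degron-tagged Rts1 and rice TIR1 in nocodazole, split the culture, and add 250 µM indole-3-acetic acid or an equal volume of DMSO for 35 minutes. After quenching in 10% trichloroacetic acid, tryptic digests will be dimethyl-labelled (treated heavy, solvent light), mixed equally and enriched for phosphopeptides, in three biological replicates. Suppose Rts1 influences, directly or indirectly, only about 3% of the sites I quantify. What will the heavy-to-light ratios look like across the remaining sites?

The remaining 97% or so should cluster around a heavy-to-light ratio of 1, or zero on a log2 scale. Both halves come from the same arrested culture, receive the same solvent and are quenched in acid, so sites independent of Rts1 should be equally phosphorylated in each.

The one thing the heavy sample receives besides Rts1 depletion is auxin itself. Indole-3-acetic acid is a weak acid and can dampen TORC1 signalling and growth in yeast, so could it move these sites? To reshape the distribution, it would have to disturb a substantial share of the cell's kinase or phosphatase activity. Marked growth effects generally need concentrations around the millimolar range and are favoured by acidic medium. Your 250 µM for 35 minutes is a modest exposure, and nocodazole holds both halves at the same cell cycle stage. A few sites might respond, but too few to shift or appreciably broaden a distribution of thousands.

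The straightforward expectation therefore holds. You should see a single, roughly symmetrical peak at log2 zero, with most well-measured sites within about ±0.5 as a rough estimate, and more scatter among weak signals. Slightly unequal mixing will offset the whole peak, which median normalisation corrects. Most stray ratios will fail to repeat across your three replicates, while the Rts1-dependent sites will form a small, reproducible tail, mainly above a ratio of 1.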